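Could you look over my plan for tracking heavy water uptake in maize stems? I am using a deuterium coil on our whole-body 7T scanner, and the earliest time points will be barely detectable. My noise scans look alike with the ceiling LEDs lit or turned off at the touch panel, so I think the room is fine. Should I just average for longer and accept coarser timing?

First record noise with the lighting's circuit breaker off. The panel may leave LED drivers powered, putting identical interference into both your scans. Ask facilities to locate the breaker, perhaps in the technical room, approve switching and confirm that safety systems stay available. Alternate all three states without transmitting, keeping the door shut and load, gain and bandwidth unchanged. Divide each noise standard deviation by the breaker-off value, and square that ratio to get your averaging penalty. Benefits elsewhere cannot predict yours, but if isolation is repeatably quieter, scan every stem that way.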